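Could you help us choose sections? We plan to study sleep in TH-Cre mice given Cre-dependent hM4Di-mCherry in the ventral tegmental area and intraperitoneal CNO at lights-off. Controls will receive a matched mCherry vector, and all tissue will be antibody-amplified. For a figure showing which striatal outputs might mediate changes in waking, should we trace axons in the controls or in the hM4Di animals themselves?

Dim native fluorescence would be the usual worry, but your amplification addresses that. I'm more interested in what the label is attached to. A tag joined to a working protein goes where that protein goes, and can leave whole branches of a cell invisible. Your CNO acts at cell bodies, so it can reduce output through those branches too. You could end up crediting the accumbens with a sleep effect arising elsewhere.

In these neurons, hM4Di-mCherry can mark a narrower striatal territory than unfused mCherry, even after amplification, probably because the two are trafficked differently. Sparse dorsal label means only that little receptor is detectable there.

So trace the controls. Confirm that both groups have similar labeled cell bodies, including any spread into the substantia nigra, and stain and image matched sections identically. Wherever plain mCherry reaches further, draw that territory as potentially affected.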